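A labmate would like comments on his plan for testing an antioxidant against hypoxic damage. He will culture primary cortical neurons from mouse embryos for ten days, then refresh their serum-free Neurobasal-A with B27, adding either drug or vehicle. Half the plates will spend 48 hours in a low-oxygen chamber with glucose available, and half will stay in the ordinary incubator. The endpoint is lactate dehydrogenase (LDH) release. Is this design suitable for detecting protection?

Yes, the design is suitable. Serum-free medium becomes a concern when the model is a dividing neuroblastoma line. SK-N-SH cells deprived of oxygen but given glucose suffer very little once serum is withdrawn, which leaves a drug almost nothing to prevent. Reports from different labs disagree on that effect, so anyone using such a line should try both media first.

This plan, however, uses primary mouse cortical neurons. They are severely injured by 48 hours of hypoxia in their customary Neurobasal-A with B27, so he can expect ample damage against which to measure protection. Adding serum would alter a well-established culture system to solve a problem it does not have.

He should use the normal assay controls, with cell-free medium as the blank and lysed sister wells as the maximum. He can then express release as a percentage of that maximum, after blank subtraction, and ask whether the antioxidant narrows the gap between hypoxic and normoxic wells. Go ahead in the serum-free medium as proposed.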